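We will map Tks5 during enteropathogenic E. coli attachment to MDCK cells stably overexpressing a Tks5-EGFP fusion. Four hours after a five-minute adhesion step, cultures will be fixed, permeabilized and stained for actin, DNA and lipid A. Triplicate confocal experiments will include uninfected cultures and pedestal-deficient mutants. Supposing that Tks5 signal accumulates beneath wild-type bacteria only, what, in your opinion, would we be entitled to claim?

Let's imagine that we announce Tks5 recruitment, every control looks right, and we turn out to be wrong. Uninfected cells and pedestal-deficient mutants both lack pedestals, so neither can expose something that makes any pedestal look green. What could do that?

We might first suspect that EGFP carries its partner there. But EGFP has no appreciable affinity for actin or bacterial attachment sites and normally spreads through the cell. Tks5 has a phosphoinositide-binding PX domain and five SH3 domains, and it associates with actin regulators such as Nck and N-WASP, which also build pedestals. The tag would need a targeting activity of its own to explain strong accumulation, so Tks5 is much the likelier driver.

Next we can draw a pedestal and ask whether its extra cytoplasm, or spillover from the bright actin stain, could mimic enrichment. Extra volume might give a faint bump, but in a confocal section it should hardly make the site much brighter than cytoplasm filling the same optical volume. Sequential scanning largely deals with spillover. Cells expressing EGFP alone would settle a marginal signal, but neither effect is likely to explain distinct foci.

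That leaves overexpression, which could populate weak binding sites and exaggerate the amount recruited. It would still have to act through something that wild-type bacteria assemble and the mutants do not. It therefore limits what we say about native levels without undoing the observation.

So, scoring beneath attached bacteria in each strain, we can claim that Tks5-EGFP is recruited to EPEC attachment sites in MDCK cells at four hours, and that this depends on the bacterial functions missing from the mutants. Where it overlaps the actin, we can call it pedestal-associated. Endogenous Tks5 probably behaves similarly, which antibody staining could confirm. We have not shown that Tks5 binds a bacterial effector directly or is needed to build pedestals.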